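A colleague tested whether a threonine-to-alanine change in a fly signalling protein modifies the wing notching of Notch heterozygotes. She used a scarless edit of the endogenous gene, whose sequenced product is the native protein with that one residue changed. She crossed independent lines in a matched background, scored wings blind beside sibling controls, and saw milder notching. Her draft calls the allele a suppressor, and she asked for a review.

Her reading is sound. I would ask for a rebuilt allele if the protein also bore an epitope or fluorescent tag, since tag and mutation together can invert an interaction while a tagged wild type behaves normally. Her protein differs by the intended residue alone, so there is nothing to remove and no tag control to add. Independent lines and sibling comparisons are the appropriate evidence. She should go ahead and report that the substitution suppresses wing notching under the conditions she tested.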